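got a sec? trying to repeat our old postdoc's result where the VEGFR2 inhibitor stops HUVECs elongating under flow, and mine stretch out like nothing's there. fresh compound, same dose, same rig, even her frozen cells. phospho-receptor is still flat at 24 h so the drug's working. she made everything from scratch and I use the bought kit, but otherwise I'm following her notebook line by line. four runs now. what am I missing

I'd suspect the kit medium, particularly its base. Homemade HUVEC medium is typically M199 with serum, heparin and a crude growth supplement. HUVECs can need VEGFR2 to elongate in M199 yet manage without it in EBM-2, the base of the EGM-2 kit, even with no added growth factors. So your drug could be working, and just leaving out the supplements may not help. The reason is unknown, and it needs checking with your kit and inhibitor.

Find her recipe and run both media side by side, each with vehicle and inhibitor. Grow the cells as usual, switch four hours before flow, and match confluence and any starvation step. Include static slides, because kit medium can make HUVECs spindly before flow even starts, and score aspect ratio separately from angle. If her ingredients need ordering, borrow some M199 and use it with 2% serum during pretreatment and flow, watching for detachment.

If the block returns, stay with her medium. To find the cause, compare both bases with only 2% serum. If the drug blocks elongation in both, add the kit supplements back individually, starting with FGF2. If the block doesn't return, check anything else she made herself, especially the coating, since matrix changes which integrins respond to shear. Also check the drug with a five-minute VEGF pulse, with and without inhibitor. Receptor phosphorylation peaks early, so flat at 24 hours only counts if your vehicle lane has a band.

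Should all that check out, ask her about serum lot and unwritten habits, and try VEGFR2 siRNA in her medium as an independent test.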